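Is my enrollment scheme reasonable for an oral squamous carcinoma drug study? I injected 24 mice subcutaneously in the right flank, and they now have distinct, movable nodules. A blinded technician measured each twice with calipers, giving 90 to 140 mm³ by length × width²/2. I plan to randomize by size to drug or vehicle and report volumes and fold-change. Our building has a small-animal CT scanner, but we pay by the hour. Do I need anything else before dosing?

Your tumors are under the skin of the flank, and that makes your plan reasonable. You can lift a nodule there and place the jaws around it with little besides skin in the way.

Readings of this size become a serious problem when oral cancer cells are implanted in the cheek. There a small tumor is embedded in muscle, which gets measured with it, and about 100 mm³ can represent almost nothing. Such studies need imaged baselines, or fixed-day randomization without fold-change. The cause is the anatomy of the implantation site, so using an oral cell line does not carry it into your experiment.

Go ahead with calipers. Average each pair of readings, order the mice by volume, and randomly assign one of each adjacent pair to drug and the other to vehicle. Measure two or three times weekly, keeping treatment and previous values hidden from your technician, and follow your approved humane endpoints. Report absolute volumes alongside each mouse's volume divided by its baseline. Nothing you describe calls for paying for CT.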